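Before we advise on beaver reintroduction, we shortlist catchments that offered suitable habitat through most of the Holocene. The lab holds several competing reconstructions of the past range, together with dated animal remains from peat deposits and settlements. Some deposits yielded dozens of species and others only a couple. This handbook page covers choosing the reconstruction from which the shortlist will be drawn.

1. Using thresholds fixed on modern data, check whether rich deposits, with and without beaver, fall in predicted habitat more often than poor ones. If so, excluding poor deposits raises sensitivity but sacrifices true negatives, lowering specificity and possibly AUC. Always check, because the general evidence is slim.
2. Rescore at each minimum from one to about ten species while both classes remain plentiful. Compare reconstructions within each minimum, because each tests different places.
3. Shortlist from the consistent winner, provided it beats predicting beavers everywhere. Filtering tests that ranking's stability and need not improve discrimination.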